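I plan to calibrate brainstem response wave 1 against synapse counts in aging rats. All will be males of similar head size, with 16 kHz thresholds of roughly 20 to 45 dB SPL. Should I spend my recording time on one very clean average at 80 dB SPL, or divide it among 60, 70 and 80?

Best answer: People often worry about head size affecting amplitude, but your animals are matched for it.

I'd think harder about staking everything on the biggest input. It gives the cleanest trace, but a clean trace can still be a poor guide to partial damage if heavy stimulation brings in responders that you aren't studying.

For you, those could be fibers far from the 16 kHz region. Averaging wouldn't remove their contribution, and you might wrongly decide that wave 1 is a weak predictor.

In mice with broad loss and mixed thresholds, 60 dB predicts counts better than 80 or growth slopes, and about as well as the best envelope following response. The reason is uncertain, and rats may differ, so divide your time. Give 60 enough averages to be measurable in the worst ears, and fit each level separately. Choose among them within training folds, and report the error on rats left out of the fit.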